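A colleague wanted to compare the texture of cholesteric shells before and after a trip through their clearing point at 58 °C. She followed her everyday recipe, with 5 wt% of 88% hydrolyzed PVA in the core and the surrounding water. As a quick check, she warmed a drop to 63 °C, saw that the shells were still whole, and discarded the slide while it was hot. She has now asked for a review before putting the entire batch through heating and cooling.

Calling this batch thermally stable would overlook the dangerous step, which is cooling. With this PVA, shells can tolerate clearing and then rupture seconds after cholesteric order returns. She should remake them with 5 wt% of a 98–99+% hydrolyzed grade on both sides, dissolved at 90–95 °C. That also removes most or all of the anchoring change just below clearing, which her comparison does not need. Support for the swap is qualitative and limited to one mixture family, so she should count intact shells in a drop before heating and again after cooling.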